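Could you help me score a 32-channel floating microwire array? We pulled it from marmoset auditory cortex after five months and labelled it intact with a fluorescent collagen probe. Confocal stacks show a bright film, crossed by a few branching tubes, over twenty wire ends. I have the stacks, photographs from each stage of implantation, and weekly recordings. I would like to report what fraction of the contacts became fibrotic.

That film could be native pia carried off during removal, since pia also contains collagen. Trace the tubes, which are probably vessels, in the view facing the tips. Mirror the tracing and overlay it at the implant position on your pre-insertion photograph. Matching branches indicate pia. This test has little validation, so confirm that shifted or rotated overlays fit worse.

Then inspect the matched wires' recordings, including late sessions. Large spikes support penetration followed by pial displacement, while poor signals leave failed penetration possible. Exclude matched tissue from your fibrosis count, noting that scar could coexist.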